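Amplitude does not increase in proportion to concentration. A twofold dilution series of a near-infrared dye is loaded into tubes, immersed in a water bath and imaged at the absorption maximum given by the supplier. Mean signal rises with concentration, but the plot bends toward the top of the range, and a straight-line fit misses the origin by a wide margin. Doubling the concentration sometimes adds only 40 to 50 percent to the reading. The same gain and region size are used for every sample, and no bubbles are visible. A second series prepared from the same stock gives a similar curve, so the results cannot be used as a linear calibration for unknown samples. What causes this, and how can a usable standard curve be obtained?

Most likely, the concentrated samples absorb so strongly that light cannot reach the whole tube. Dye aggregation and receiver saturation are the next candidates.

- Lower the gain first. If the curve straightens, the receiver was clipping, so keep that setting.
- Measure undiluted samples in a short-path cuvette. A changing spectral shape indicates aggregation, which calls for lower concentrations or a solubilizer such as albumin.
- If absorbance is linear, suspect light attenuation. Dilute or use narrower tubes, keeping absorbance across the bore below about 0.1.

Rebuild the curve with six lower concentrations and a solvent blank, filling one fixed tube from low to high. Subtract the blank, match the solvent to the unknowns, and dilute them into the linear range. If dilution is impossible, fit a saturating curve and avoid its plateau.

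If the bend persists and you are using aqueous ICG in PTFE, dye may be sticking to the wall. Flush with water, rescan, and try another tube material if a ring remains.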